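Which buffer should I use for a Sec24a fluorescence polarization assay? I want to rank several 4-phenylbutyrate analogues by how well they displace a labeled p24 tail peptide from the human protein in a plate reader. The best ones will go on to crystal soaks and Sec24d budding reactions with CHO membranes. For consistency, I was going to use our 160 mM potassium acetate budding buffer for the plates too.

Use 160 mM NaCl in place of the potassium acetate. Your peptide and compounds bind through carboxylates to arginines in the B site, and acetate sits on those arginines in human Sec24a crystals grown in 500 mM acetate. Your buffer might thus act as an extra competitor in every well, weakening peptide binding and understating potency, or acetate may bind too feebly to matter. Chloride works for binding, soaking and budding, but without a direct comparison its benefit and cost remain unknown. Don't assume that glutamate avoids the issue, since it is another carboxylate.

1. Exchange the protein into the NaCl binding buffer, and make the peptide and compound dilutions in it too.
2. Titrate protein against peptide to choose a concentration that gives partial binding, then titrate your compounds. Match sodium salts with equimolar NaCl in control wells.
3. Grow Sec23a/Sec24a/Sec22b crystals in acetate as usual, but move them into 10% (w/v) PEG 4000, 600 mM NaCl and 50 mM Tris-HCl pH 7.9 for ligand soaks.
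4. For budding, store the coat proteins in 500 mM NaCl. You can permeabilize and first wash in acetate, but the final wash and reaction should be in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2.
5. Normalize p24 packaging to syntaxin 5. As a positive control, 10 mM sodium 4-phenylbutyrate should give roughly half the packaging seen with 10 mM NaCl.

If the budding must be done in acetate, divide three membrane batches between that buffer and a matched chloride version, each with 10 mM sodium 4-phenylbutyrate or NaCl, plus no-coat controls. Keep acetate for that assay if baselines agree and inhibition is clear and similar. Troubleshoot if neither buffer shows inhibition. If acetate lowers baseline or inhibition, choose chloride, though a general anion effect could also be responsible.

For the plates, start in NaCl.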